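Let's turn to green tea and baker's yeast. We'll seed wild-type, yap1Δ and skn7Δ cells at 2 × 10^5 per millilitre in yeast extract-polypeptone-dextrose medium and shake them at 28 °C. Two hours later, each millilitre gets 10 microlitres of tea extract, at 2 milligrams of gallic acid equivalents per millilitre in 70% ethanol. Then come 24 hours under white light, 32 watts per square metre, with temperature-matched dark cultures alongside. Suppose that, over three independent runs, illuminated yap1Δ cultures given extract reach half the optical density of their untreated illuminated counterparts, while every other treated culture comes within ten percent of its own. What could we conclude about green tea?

Let's list what separates a treated flask from its untreated partner. We've added about 20 micrograms of gallic acid equivalents per millilitre, and also about 0.7% ethanol. Could the ethanol be responsible? The dark cultures show that it does little alone, even to yap1Δ, but an effect needing both ethanol and light wouldn't cancel in any of our comparisons.

So we need its size. Yeast growth generally starts to suffer at several percent ethanol, and cultures on the usual 2% glucose make roughly 1% themselves. Our dose arrives earlier, but it would have to halve the yield of one illuminated strain while barely touching that strain in the dark, or another stress-sensitive mutant in the light. Ethanol absorbs no visible light, so that is a lot to ask. Tea, meanwhile, supplies pigments that can photosensitise and catechins that can oxidise to produce peroxide, making it much the likelier cause.

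What about the light itself? It can stress yap1Δ cells, but we're comparing illuminated cultures with illuminated cultures, and temperature is matched, so light alone can't explain the gap. It may still leave the mutant with less reserve, or excite flavins in the medium that then oxidise the polyphenols. Those possibilities affect how we explain the tea's action, while leaving the effect itself intact.

We can reasonably conclude that, at this dose and in this medium, green tea extract inhibits growth in the light when Yap1 is missing. Since Yap1 controls antioxidant defences, the likeliest explanation is a mild, light-dependent pro-oxidant effect that wild-type cells can handle, with no evident need for Skn7. We haven't identified the compound or the oxidant, and optical density doesn't distinguish killing from slower growth. Next we'd add catalase to test for peroxide formed in the medium, including a 0.7% ethanol flask that we'd expect to grow much like the untreated one.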